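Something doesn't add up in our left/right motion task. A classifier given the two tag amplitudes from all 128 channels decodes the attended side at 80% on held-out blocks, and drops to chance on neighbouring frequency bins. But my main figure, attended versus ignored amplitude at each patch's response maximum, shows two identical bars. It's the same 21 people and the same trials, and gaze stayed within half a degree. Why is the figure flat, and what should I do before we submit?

Most likely, attention acts away from the response maximum. The response usually peaks contralateral to the patch, while modulation can be ipsilateral, perhaps because attention broadens the response. Your classifier sees those channels, but your bars don't. Alternatively, effects differ in sign between people, which individual classifiers tolerate but averages cancel.

1. Map attended minus ignored amplitude across all channels for each tag, using a cluster permutation test with neighbours connected across the midline. Compare with the attended and ignored maps to see whether the difference is displaced.
2. Plot each person's paired difference, normalised to their mean, to reveal opposing or small consistent effects.
3. Decode with only the peak channels, then without them. Convert weights to Haufe patterns before interpreting them.
4. Replot using channels or filters selected for their attention effect on independent blocks or the other 20 participants.

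Submit the difference map and decoding alongside the original bars, labelling the new analysis as exploratory. If no consistent direction emerges, claim decodability rather than enhancement.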